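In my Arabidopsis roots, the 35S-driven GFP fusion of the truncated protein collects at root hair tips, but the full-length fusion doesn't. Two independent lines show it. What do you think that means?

My best guess is that the truncation has made the protein soluble, and it is following the cytoplasm. Growing root hairs have a dense plug of cytoplasm at the tip, while the shank is mostly vacuole, so even free GFP looks tip enriched. You could get this by removing a membrane anchor or retention signal, or if GFP is cleaved from the truncated fusion. Two lines make an insertion effect unlikely, but both would share either problem.

The quickest check is to image a 35S free GFP line alongside yours. Better still, introduce cytosolic mCherry and measure the ratio of green to red along the hair. A flat ratio means you are seeing cytoplasmic volume, while a rise at the apex means real enrichment. Run an anti-GFP blot on roots too, looking for intact fusion versus a strong band near 27 kDa. If it is cleaved, change the linker or move the tag.

If the fusion is enriched, test the tag before pursuing a mechanism. Many GFPs self-associate weakly, which might trap an overexpressed fusion where it concentrates. The full-length fusion may never reach that local concentration, even in equally bright lines, so it doesn't control for this. Check your GFP variant and rebuild both with an unrelated monomeric tag such as mScarlet-I, keeping the promoter, linker and position. If enrichment disappears, suspect GFP, and use monomeric GFP (A206K) to settle which tag is faithful.

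If the enrichment survives, the missing region may normally hold the protein elsewhere or mask a site that binds apical lipids or vesicles. Staining your GFP lines with about 2 to 5 µM FM4-64 helps here, as it labels the plasma membrane first and the apical vesicles later. A thin overlapping rim suggests membrane binding, while an inverted cone suggests vesicles. Signal that disperses when growth stops fits either tip trafficking or loss of the cytoplasmic plug, so that alone won't distinguish them.

The other possibility is that the truncated protein simply accumulates to higher levels and saturates its normal sites or aggregates. Compare lines of similar brightness, and confirm any real enrichment with the native promoter and monomeric GFP, ideally in the knockout.

For all of this, compare actively growing hairs of similar length on four- to five-day-old seedlings. Mount them gently in growth medium with a spacer, because squashed hairs quickly stop growing and lose their tip organization, which can create a difference between samples by itself.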